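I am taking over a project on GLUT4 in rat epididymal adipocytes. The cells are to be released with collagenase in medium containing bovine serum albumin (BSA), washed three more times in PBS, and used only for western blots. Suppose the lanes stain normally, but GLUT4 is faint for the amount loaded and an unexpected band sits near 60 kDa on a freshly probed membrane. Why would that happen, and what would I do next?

The BSA in the digestion medium catches my eye, since albumin runs near that extra band. In collagenase-isolated human adipocytes, it can withstand three extra washes and pass for sample in protein assays and stains, leaving ordinary-looking lanes short of cellular protein. It can also produce a false band there with certain antibodies. Nonspecific binding by the primary or secondary is the likely explanation for the band, but that isn't settled.

For rat cells, I should assume the same risk and test it. I'd put 0.03–3 µg of pure BSA beside my lysate, record total protein, and probe for GLUT4, using a duplicate strip for anti-BSA so that leftover signal cannot confuse me. Albumin above a few percent of the load would show meaningful underloading. A band in the pure BSA lanes with my GLUT4 antibodies would send me to another primary or secondary.

I'll run the next digestion and all its washes without BSA, examine yield and integrity, and adopt that version if the rat cells tolerate it.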